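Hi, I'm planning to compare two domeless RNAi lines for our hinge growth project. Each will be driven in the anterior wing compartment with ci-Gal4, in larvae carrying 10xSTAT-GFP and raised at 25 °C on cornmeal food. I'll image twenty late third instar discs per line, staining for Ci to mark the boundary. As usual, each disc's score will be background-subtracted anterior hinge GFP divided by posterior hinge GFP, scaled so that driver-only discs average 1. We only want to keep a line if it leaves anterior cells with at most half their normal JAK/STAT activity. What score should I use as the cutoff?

The scaled score equals the fraction of normal reporter signal remaining in the anterior hinge divided by the corresponding fraction in the posterior hinge. A cutoff of 0.5 therefore means half of normal activity only if GFP tracks activity and the posterior is unaffected.

GFP is stable and can outlast signalling, but ci-Gal4 acts from early development, leaving days of growth to dilute any made before knockdown. Natural differences between compartments and general effects of Gal4 are covered by scaling to driver-only discs. Ci staining in a separate channel should not disturb the measurement. A smaller anterior hinge would lower total fluorescence, but this does not matter if mean intensity is used.

The posterior reference is less secure. Although the RNAi is confined to anterior cells, Domeless also binds and internalizes the diffusible Unpaired ligands. Removing it can leave more ligand available to posterior cells, particularly near the boundary. Impaired growth or cell death in the anterior hinge can also induce Unpaired expression. Both effects would raise the denominator and exaggerate the knockdown. For illustration, an anterior compartment retaining 60% of normal signal beside a posterior at 130% scores 0.46 and wrongly passes. The size of any such rise is unknown here and could differ between lines. Twenty discs will reduce noise but will not remove this bias.

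A fixed cutoff of 0.5 thus risks keeping a line that is too weak. The RNAi and driver-only discs should be processed together and imaged at identical settings, so that each line's mean posterior intensity can be expressed as a multiple of the control value. The cutoff is then 0.5 divided by that multiple: 0.5 if the posterior is unchanged, or about 0.38 if it rises by 30%. This amounts to keeping a line only when its anterior GFP is at most half that of driver-only anterior hinges.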